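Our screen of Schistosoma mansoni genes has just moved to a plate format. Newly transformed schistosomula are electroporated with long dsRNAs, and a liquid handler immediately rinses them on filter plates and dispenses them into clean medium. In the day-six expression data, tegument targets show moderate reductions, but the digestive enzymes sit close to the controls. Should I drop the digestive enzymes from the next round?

This pattern arises when rinsing ends exposure to dsRNA. Young schistosomula are silenced mostly while bathing in it, probably by feeding, so your robot removes the main source. The pulse by itself roughly halves tegument transcripts and lowers gut transcripts by about 15% at best. Uninterrupted soaking typically lowers both by over 75%.

Retain those targets. Omit electroporation and program the handler to dispense medium containing 30 µg/ml dsRNA, left on for six days. Experience differs between groups, so first compare both workflows on one plate, including irrelevant-dsRNA wells for each.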